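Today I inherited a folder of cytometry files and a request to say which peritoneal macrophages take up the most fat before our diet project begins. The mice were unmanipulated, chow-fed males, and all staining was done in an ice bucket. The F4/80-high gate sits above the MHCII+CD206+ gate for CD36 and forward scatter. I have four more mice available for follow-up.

These signals come from antibody meeting whatever CD36 was exposed on chilled cells. Uptake happens at 37 °C, where MHCII-high macrophages add surface CD36 within 20 minutes. So my files may understate their working supply. In naive peritoneum, I should actually expect the little MHCII+CD206+ cells to take up more, whatever the scatter suggests.

I'll split each new lavage three ways. The deciding portion gets 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red in RPMI with 0.5 mM BSA, for 20 minutes at 37 °C. After two cold BSA washes and viability and subset staining, I'll run it straight away, comparing gates mouse by mouse.

I'll fix and permeabilize the second portion for CPT1A, which should side with uptake, as should TMRM and any Cd36/Pparg expression data I can find.

The third supplies warmed and unwarmed CD36 stains. I'll calculate (warm − background)/(cold − background) separately for each gate, since residents would swamp a pooled value. Even a ratio above one won't prove that CD36 carries the lipid. For that I'd need blockade or deletion.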